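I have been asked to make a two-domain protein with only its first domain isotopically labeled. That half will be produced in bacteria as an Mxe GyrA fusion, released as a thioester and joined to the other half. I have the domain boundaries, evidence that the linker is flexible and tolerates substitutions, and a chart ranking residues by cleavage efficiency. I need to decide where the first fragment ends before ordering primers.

I will end it in glycine, native if possible. The chart steers me toward Lys, Arg or Gln, but easy cleavage can also happen during expression, turning up to about half my labeled fragment into something unligatable. With glycine I expect roughly nine-tenths or more to survive, and 200 mM MESNA for 12 hours or longer at room temperature should release plenty. Reports are not unanimous, so I will first grow it unlabeled, look for free intein on a thiol-free gel, inspect the beads after cleavage and try a ligation.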